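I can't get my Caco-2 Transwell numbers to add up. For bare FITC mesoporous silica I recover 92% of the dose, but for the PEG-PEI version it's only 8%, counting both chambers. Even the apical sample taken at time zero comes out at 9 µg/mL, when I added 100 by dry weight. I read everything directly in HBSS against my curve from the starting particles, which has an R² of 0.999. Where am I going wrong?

Your calibration curve is the likely problem. PEG-PEI can make FITC silica roughly 5 to 20 times dimmer, possibly through local acidity, amine quenching or dye loss, so measure your own factor. Against your time zero reading, recovery is about 8/9, or 89%, much like the bare particles.

- Make a curve from the PEG-PEI stock in HEPES-buffered HBSS, matching each chamber's pH, and recalculate your existing data if the reader settings match.
- Read freshly mixed dosing suspension that has never touched a Transwell. About 9 points to brightness, while nearer 100 means rapid settling or sticking, so check DLS in HBSS and use low-binding tubes.

For future runs or weak signals, release the dye by rocking samples and each formulation's own standards overnight in 1 M NaOH, then read at 490/520 nm. Also ultrafilter an undigested basolateral sample, since free dye can mimic transport.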